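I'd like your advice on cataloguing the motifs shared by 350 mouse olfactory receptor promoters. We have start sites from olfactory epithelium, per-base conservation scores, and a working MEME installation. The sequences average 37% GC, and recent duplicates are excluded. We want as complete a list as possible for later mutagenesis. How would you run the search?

Start from the fact that your material is lopsided, and some real signals may be lopsided in the same way. It is natural to build that imbalance into the null model, but doing so discounts those signals too. In an open-ended search, the weaker ones then never surface.

For you, a model trained on local DNA would discount short AT-rich motifs, and homeodomain sites could be left off the mutagenesis list. A genome-wide promoter background can recover them, although generic backgrounds can lose other motifs and admit artifacts. So use both for discovery, and postpone the composition control.

Build one model from a few kilobases around your start sites and another from all mouse promoters. Search 200 bases upstream under each, then 500, and pool everything. For each candidate, compare proximal sites with those in an equal window just upstream, using a one-sided binomial test at probability 0.5. Check enrichment against 10,000 dinucleotide-preserving shuffles, and compare conservation inside and outside sites by a one-sided rank-sum test. After correcting for the number of motifs, mutate first those that pass every test.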